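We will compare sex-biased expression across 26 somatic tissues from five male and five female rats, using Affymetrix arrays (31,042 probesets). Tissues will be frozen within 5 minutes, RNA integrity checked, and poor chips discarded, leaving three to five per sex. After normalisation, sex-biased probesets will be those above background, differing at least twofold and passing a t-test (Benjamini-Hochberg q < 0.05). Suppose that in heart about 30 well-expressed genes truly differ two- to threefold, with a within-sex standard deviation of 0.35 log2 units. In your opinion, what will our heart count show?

The obvious expectation is a count near 30, since these genes are well expressed and their true differences meet your fold threshold.

The question is whether so few animals can deliver the p-values that the correction demands. With five per sex, the standard error of a difference is about 0.22 log2 units. Two- to threefold changes then give typical t values of 4.5 to 7.2 on eight degrees of freedom, corresponding to p-values of roughly 0.002 to 0.0001. Across 31,042 probesets, Benjamini-Hochberg requires about 0.00005 for 30 discoveries and 0.000008 for five. Even the threefold genes will usually fall short, and only those with a luckily small sample variance or large observed difference will pass. Removing background probesets first might relax the cutoff about twofold, which is not enough. With three per sex, typical p-values are roughly 0.005 to 0.025, and almost nothing survives.

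The expectation of 30 therefore fails. Heart will probably show between zero and a handful of these genes, plus any near on/off transcripts such as Y-linked genes. That count would not establish that heart lacks sex differences, and tissues that lose chips will look artificially less dimorphic.

Use a moderated test such as limma, which shares variance information across probesets and should recover considerably more, and report effect sizes with intervals. If the counts themselves are the goal, aim for roughly ten animals per sex.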